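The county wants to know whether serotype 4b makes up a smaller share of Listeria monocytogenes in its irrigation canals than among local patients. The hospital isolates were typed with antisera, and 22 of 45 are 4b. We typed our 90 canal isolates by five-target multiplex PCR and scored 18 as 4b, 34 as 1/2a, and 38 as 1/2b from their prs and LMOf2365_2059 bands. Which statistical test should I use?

Most people would run Fisher's exact test on these counts, but the canal 4b count may be too low. Your "1/2b" pattern also arises in 4b strains lacking LMOf2365_1900 and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both inhabit surface water, and repeating the PCR cannot reveal them. Antisera would recognize such 4b strains in patients, so the typing methods alone could create a difference.

First resolve those 38 isolates by full O and H serology or core-genome clustering with serotyped references. Then recount and run Fisher's test.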